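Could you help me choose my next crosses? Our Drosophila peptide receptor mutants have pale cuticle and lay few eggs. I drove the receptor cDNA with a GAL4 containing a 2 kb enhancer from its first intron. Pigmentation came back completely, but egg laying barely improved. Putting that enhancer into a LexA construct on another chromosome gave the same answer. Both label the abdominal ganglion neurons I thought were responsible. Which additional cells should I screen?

Hold the screen until you know whether the drivers themselves reduce egg laying. A gene's own enhancer fragment can disrupt one phenotype while allowing another to be fully rescued. Your constructs share that fragment, so their agreement could be one artifact occurring twice.

1. Put each driver, without an effector, into receptor-normal females at the copy number used for rescue. Count eggs against matched driverless females. Normal pigmentation cannot substitute for this test.
2. Compare your rescued mutants with both groups. If driver-only females lay poorly, the weak rescue cannot locate receptor function. If both drivers do this, suspect the intronic fragment.
3. Choose a sparse driver from an unrelated locus. Confirm that it is harmless alone and overlaps your neurons, using an endogenous receptor reporter.
4. Repeat rescue and knockdown with the intronic construct entirely absent. Restored laying, plus reduced laying after knockdown, supports action in the new driver's receptor-positive cells.

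Evidence for such interference is narrow, and its frequency is unknown. If your drivers prove harmless, start the screen.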